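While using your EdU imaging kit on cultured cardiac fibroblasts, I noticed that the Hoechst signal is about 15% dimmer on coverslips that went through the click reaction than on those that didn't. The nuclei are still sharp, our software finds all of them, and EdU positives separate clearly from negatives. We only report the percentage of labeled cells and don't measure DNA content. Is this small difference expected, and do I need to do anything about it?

Yes, a small drop like that is expected, and you don't need to change anything. The copper-catalyzed click reaction can slightly alter DNA and reduce Hoechst fluorescence, and the extra washes may contribute if you stain beforehand.

Your percentage depends on finding every nucleus and separating EdU positives from negatives, and both are working. Just set your nuclear detection threshold on coverslips that have been through the reaction, and use cells given no EdU but the full click cocktail to set the EdU cutoff.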